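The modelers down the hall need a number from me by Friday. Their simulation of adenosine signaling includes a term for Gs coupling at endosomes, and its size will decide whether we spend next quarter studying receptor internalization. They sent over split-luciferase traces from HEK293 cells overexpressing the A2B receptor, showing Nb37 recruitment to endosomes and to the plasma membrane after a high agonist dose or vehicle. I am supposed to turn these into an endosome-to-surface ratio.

The pairing of A2B with Nb37 at endosomes stands out, because most of that response can be expected to depend on Gq/11. The surface signal includes a Gq/11 part too, but the share varies with location, so it will not cancel in a ratio. These files could send us after a Gs pool much smaller than it looks.

I will repeat both compartments, preincubating cells for 30 minutes at 37°C with either 1 µM YM-254890, to silence Gq/11, or matched 0.1% DMSO. Each treatment stays on through a 5-minute baseline and a 30-minute agonist or vehicle read. For each condition, I will scale wells to their own baselines and subtract the corresponding vehicle mean.

After viewing the curves, I will divide the endosomal area by the surface area, both taken under YM-254890. That gives the modelers a relative index, since the two anchors may report with different efficiencies. Crosstalk could blur the separation, so I also want to see the drug abolish any response in Gαs/Gαolf double-knockout cells. The internalization decision should wait for the inhibited traces.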